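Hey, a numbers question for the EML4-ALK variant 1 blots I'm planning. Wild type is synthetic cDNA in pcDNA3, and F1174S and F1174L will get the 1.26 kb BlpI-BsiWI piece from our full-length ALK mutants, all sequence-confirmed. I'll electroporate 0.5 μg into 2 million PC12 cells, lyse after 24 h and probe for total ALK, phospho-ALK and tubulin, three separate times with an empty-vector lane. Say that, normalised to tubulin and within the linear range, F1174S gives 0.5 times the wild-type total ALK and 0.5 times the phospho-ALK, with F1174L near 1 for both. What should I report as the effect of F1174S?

I'll follow the signal from plasmid to band. Could cloning have introduced something besides F1174S that halves expression? The constructs are sequence-confirmed, which makes a stray change in the insert very unlikely. The swapped fragment could differ in codon usage from the synthetic wild type, but F1174L receives the same stretch and expresses normally. An unnoticed backbone defect peculiar to F1174S is remote, so I'd set construction aside.

Next the DNA has to enter the cells. Tubulin corrects for loading, but not for delivery. Random electroporation differences are unlikely to halve the same construct three times, although one poor or misquantified plasmid preparation could. It would need to be about twofold worse, which is unlikely with ordinarily checked DNA, and using a second preparation for one run would cover it.

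Then the protein is made, folds, and is either degraded or extracted. A less stable mutant could be cleared faster or partly left in the pellet if I use mild detergent. Either would be a real consequence of the substitution, but the blot would not distinguish them. I'd therefore describe the level in the lysate without claiming a shorter half-life.

Finally, both bands are in the linear range, so I can divide phospho-ALK by total ALK. For F1174S that is 0.5 divided by 0.5, or 1, and F1174L also gives about 1.

I'd report that F1174S reduces EML4-ALK variant 1 protein to about half the wild-type level in PC12 lysates at 24 hours, with a proportional fall in phospho-ALK and no detectable change in phosphorylation per unit protein at the site probed. F1174L resembles wild type on both measures. The lower phospho signal is accounted for by lower abundance and gives no evidence of impaired kinase activity.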